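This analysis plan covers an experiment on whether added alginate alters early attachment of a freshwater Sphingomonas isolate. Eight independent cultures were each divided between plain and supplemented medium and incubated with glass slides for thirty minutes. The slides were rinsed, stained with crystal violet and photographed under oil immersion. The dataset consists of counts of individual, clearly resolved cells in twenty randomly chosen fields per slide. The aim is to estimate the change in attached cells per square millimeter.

The counts will be compared directly. Unequal dye retention biases assays that measure crystal violet released into ethanol, and those need a further elution in 10% acetic acid. Here the stain only makes cells visible for counting, so dye recovery does not enter the outcome and no extraction is required.

Each slide's mean count will be divided by the field area. We will subtract the plain-medium density from the alginate density within each culture, then report the mean difference and its 95% paired t interval, treating the eight cultures as the replicates.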